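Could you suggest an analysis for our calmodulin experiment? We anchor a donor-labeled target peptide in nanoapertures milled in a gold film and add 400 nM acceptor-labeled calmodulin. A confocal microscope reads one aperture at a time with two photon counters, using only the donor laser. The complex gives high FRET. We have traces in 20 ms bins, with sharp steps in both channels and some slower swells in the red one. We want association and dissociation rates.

Most people would first threshold the efficiency A/(A + D), where A and D are acceptor and donor counts. However, red swells over a steady donor point to calmodulin sticking to the aperture. They raise efficiency, inventing events and fusing real ones, and subtracting a constant cannot remove them. Real binding also dims the donor, so build your calls on that.

1. Correct for background and bleed-through. Discard stretches where the donor falls to background, because blinks and bleaching would mimic binding.
2. Take D0 as the median of each trace's upper donor plateau.
3. Calculate **M = A × (D − D0)²** for every bin. Sticking leaves the squared term near zero, while binding makes both factors large.
4. Give each trace its own threshold, since M scales with brightness cubed. Start at one eighth to one quarter of the bound level, provided that clears baseline noise, and call higher bins bound.

This requires a stable D0 and a clear donor drop. The score has no measured error rates, so check that red-only swells stay unbound and that a nonbinding peptide gives essentially no events with 400 nM labeled calmodulin. Then fit the dwell times.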